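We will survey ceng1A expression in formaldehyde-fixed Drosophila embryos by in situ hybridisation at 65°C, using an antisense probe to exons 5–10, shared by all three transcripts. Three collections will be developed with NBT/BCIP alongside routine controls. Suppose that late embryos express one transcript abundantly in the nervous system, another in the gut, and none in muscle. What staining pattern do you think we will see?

Your probe covers exons shared by all three transcripts, so it will detect whichever is present, and the pattern will be the sum of their expression. Both the neural and gut transcripts contain the target sequence.

The main risk I would consider is binding to related RNAs or sticking to tissue. Cross-hybridisation would need a substantial stretch of closely matching sequence to survive 65°C hybridisation and stringent washes, and sharing a protein domain rarely provides that. Late embryos can show background in cuticle, tracheae or gut lumen, but this would have to rival an abundant cellular signal to mislead you. That is unlikely, and your routine sense or no-probe controls should reveal it. Cuticle can also reduce probe entry in the very oldest embryos, so judge the pattern mainly up to about stage 16.

I expect blue-purple staining in the nervous system, most obviously the brain and ventral nerve cord, and in the gut, with muscle at background. The two positive tissues will stain the same colour, so you won't be able to tell which transcript is responsible in each. That would require transcript-specific probes.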